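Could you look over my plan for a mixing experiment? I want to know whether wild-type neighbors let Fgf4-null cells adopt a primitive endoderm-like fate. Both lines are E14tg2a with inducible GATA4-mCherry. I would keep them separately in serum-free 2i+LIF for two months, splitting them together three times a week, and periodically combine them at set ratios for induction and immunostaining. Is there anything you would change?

Fgf4-null cells of this kind proliferate much more slowly when kept for long periods in serum-free 2i+LIF. That comes from bench experience, and the cause is unknown. With a shared splitting routine, you could run out of mutants for your later mixtures.

I would grow them from the start on fibronectin in N2B27 plus 10% fetal bovine serum, 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Other approaches might do as well, but this one is serviceable.

Give the wild-type cells that will enter the mixtures the same time in serum. Its effects may carry over, and you do not want neighbors that differ in culture history as well as genotype. Your reserve wild-type stock can stay as it is.

Let counts set each line's split: if you harvest F times what you seeded, dilute by no more than F. Freeze some vials in the first passages.

For each experiment, move both lines to serum-free medium at least one day beforehand, then count them and mix.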